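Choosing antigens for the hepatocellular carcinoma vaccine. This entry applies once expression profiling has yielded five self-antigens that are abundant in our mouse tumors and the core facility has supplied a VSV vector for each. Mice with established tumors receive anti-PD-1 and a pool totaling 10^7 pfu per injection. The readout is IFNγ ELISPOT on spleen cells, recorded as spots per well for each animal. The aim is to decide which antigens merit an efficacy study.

Each self-antigen in this pool is delivered at only 2 × 10^6 pfu. At such a reduced dose, a real response may be undetectable at the antiviral peak on days 7 to 10, yet emerge over the following weeks.

1. Set the deciding harvest about 30 days after the last injection. This step matters most, because self-antigen responses can expand while antiviral ones decline. Use a day 10 cohort for kinetics only, never as sole grounds for rejection.

2. Allocate mice to dates beforehand, consult survival curves so that treatment starts early enough for controls to reach harvest, and log every death. Survivors tend to respond more strongly, which inflates late means.

3. Keep per-vector doses equal, and retest pool negatives individually at 10^7 pfu. Dose affects when a response becomes visible.

4. At each date, include blockade-only mice and mice given blockade plus 10^7 pfu of irrelevant-antigen vector. The antibody alone can raise antitumor responses, and vector lacking tumor antigen can suppress them.

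5. Purify CD8 cells and plate them with medium, tumor cells, unrelated tumor cells, each candidate's peptides and a VSV peptide. This panel separates recognition of the encoded antigen from background and other responses.

6. Reuse the early cell density at day 30 and add a lower one. The first keeps the dates comparable, and the second keeps strong responses countable.

7. Calculate net spots per million as (stimulated − unstimulated spots) × 10^6 / CD8 cells plated. Advance candidates that exceed vector controls from that harvest, since control responses can also change with time.

8. Add a later sample for borderline, rising counts. The day 30 recommendation rests on little evidence, and the true peak is unknown. Establish timing afresh for other vectors, foreign antigens or mice without tumors.

9. Measure tumor control separately. An immunogenic antigen may add nothing to the benefit of blockade alone.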